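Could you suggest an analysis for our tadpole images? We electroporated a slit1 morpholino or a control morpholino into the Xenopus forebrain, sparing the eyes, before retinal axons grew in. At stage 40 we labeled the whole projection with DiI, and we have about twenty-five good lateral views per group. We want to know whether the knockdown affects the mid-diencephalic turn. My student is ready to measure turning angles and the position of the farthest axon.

Have your student start with tract widths. The knockdown could arrest many axons at the turn while others proceed, and those others would keep both planned scores normal.

Set the turn's landmarks and measuring boundaries from controls, then hide the group labels. Measure straight across the tract at the turn (W1) and at its broadest point farther on (W2). Compare W2/W1 between groups, keeping brains whose axons reach the tectum. If it falls, confirm that W2 has shrunk and that tips collect at the turn before reporting partial stalling.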